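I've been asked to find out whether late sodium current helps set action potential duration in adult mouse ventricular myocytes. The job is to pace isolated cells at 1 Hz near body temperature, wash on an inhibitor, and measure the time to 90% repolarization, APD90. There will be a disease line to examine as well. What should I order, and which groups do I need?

The standard choice would be 30 µM ranolazine, since less inward current should mean earlier repolarization and its potassium off-target, IKr, is negligible here. But that treatment prolongs mouse APD90, even while inhibiting late current. Dismissing one off-target doesn't dismiss them all.

The more selective eleclazine does shorten APD90, including in healthy cells, so I need drug-treated wild types beside the disease line, plus time-matched vehicle. I'll credit late current only if an unrelated selective blocker shortens APD90 too. I'm ordering eleclazine and using it at 10 µM.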